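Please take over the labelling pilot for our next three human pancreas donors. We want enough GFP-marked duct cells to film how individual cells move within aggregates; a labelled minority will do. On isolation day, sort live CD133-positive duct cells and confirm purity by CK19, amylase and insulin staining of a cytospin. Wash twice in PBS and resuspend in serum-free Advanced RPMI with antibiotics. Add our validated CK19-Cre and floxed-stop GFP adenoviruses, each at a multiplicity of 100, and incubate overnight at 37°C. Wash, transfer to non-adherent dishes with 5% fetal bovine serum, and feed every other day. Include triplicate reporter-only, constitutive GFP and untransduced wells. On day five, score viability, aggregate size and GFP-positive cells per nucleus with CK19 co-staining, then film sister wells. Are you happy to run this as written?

What we need on day five is a scattering of green duct cells inside healthy aggregates, so let's test the steps against that goal. Each marked cell must receive both viruses, and primary duct cells may take up adenovirus unevenly. However, sorting gives us dispersed cells whose receptors are no longer hidden by junctions, and washing and serum-free incubation limit interference. Even if each virus independently reached only a third of cells, we would label roughly a tenth. Sparse labelling also makes individual cells easier to follow.

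Could we mark the wrong cells? Acinar cells can switch on CK19 in culture, which would undermine this promoter in a crude exocrine preparation. Here we sort for CD133 on isolation day and check CK19, amylase and insulin before that conversion develops, so substantial contamination should be visible. The reporter-only wells reveal GFP expression without Cre, while constitutive GFP helps separate poor delivery from poor recombination.

Survival is the next concern. Freshly sorted epithelial cells can die without contacts, and a night without serum at a combined multiplicity of 200 adds stress. Still, Advanced RPMI contains albumin, insulin and transferrin, the exposure is brief, and the cells then aggregate in serum. Comparing viability and aggregate size with untransduced wells will reveal substantial viral toxicity, and poor survival everywhere would point to the cells or their handling. Those are the questions a pilot should answer.

Will the signal last? Adenoviral DNA does not normally integrate, so division dilutes even the recombined reporter. Adult duct cells divide little under these conditions, though, and five days allows time for recombination and GFP accumulation. Filming sister wells also means that staining costs us none of the cells we want to follow.

I am reasonably confident that the remaining risks, mainly donor variation in survival and labelling, are tolerable and will be visible in the planned readouts. None justifies altering the protocol, so we can go ahead as written with all three donors.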